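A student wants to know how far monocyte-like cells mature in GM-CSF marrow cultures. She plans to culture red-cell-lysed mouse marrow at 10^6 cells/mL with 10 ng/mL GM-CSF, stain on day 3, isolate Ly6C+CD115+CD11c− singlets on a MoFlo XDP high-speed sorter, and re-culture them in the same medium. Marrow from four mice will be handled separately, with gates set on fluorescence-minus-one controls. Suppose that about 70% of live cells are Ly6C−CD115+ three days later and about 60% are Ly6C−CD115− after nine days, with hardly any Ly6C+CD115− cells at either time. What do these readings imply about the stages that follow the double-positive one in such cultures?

I'll follow the cells from the sorter to the final percentage. They first meet pressure and shear, which could kill some or briefly activate them. To invent the sequence, though, sorting would have to redirect most survivors for over a week. Losing Ly6C is ordinary monocyte maturation, and continuous GM-CSF is a far stronger influence, so I'd expect sorting to affect yield more than order.

Back in culture, cells can divide, die or stick to the plastic. Rare contaminating progenitors could expand, but they would struggle to supply 70% of cells within three days, and substantial later outgrowth should also produce Ly6C+CD115− cells, which are scarce. Macrophage-like cells could be left behind at harvest, so she should collect the adherent fraction and count total cells. That affects how many reach the last stage more than whether it exists.

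At staining, CD115 can be shed or internalised, so I'd keep the cells cold. With identical handling, however, the strong staining three days after sorting argues against a preparation artefact explaining its later absence.

I read the results as showing that double-positive cells lose Ly6C first, becoming Ly6C−CD115+, and that many then lose surface CD115 to become double-negative by nine days. There is no sign of an important route through Ly6C+CD115−. The late cells are most likely mature, dendritic-like descendants, although early progenitors can share this negative phenotype. CD11c and MHC II staining would confirm their identity.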